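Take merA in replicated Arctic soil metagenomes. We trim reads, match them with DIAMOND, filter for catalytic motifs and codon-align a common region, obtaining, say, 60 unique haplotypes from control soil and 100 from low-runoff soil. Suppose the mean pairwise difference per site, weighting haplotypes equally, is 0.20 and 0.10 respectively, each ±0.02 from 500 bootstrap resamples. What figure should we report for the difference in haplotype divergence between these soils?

The unequal haplotype counts deserve a look first, since you recovered 60 from one soil and 100 from the other. Richness rises with sampling effort, but mean pairwise difference is an average over pairs, so additional haplotypes mainly improve its precision. Even including self-comparisons would lower the estimates by only 1/60 and 1/100, or roughly 0.003 and 0.001. Neither approaches a gap of 0.10.

A subtler possibility is that deeper sequencing of the low-runoff soil has added near-identical error variants, each counted as a full haplotype. At roughly 0.1–1% error per base, the errors add little distance themselves, but a cluster of close variants dilutes the mean. Suppose that soil really had 60 haplotypes differing by 0.20, and all 40 extras were variants of just one. About 17% of pairs would then be nearly identical, lowering the mean only to about 0.17. Halving it would take roughly 70 of the 100 in one tight cluster, which is unlikely to arise from errors in trimmed shotgun reads of a fairly scarce gene.

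Saturation from repeated substitutions is also modest. A Jukes–Cantor correction would turn 0.20 and 0.10 into about 0.23 and 0.11, widening the gap slightly. Your uncorrected figures remain valid as observed differences per site.

Report that mean pairwise divergence is 0.10 differences per site lower in low-runoff soil, about half the control value. Taking each ±0.02 as an independent bootstrap standard error, the standard error of the difference is √(0.02² + 0.02²), or 0.028. That gives 0.10 ± 0.03, with an approximate 95% interval of 0.04–0.16. Describe it as divergence among unique merA haplotypes, equally weighted, and give both counts. No correction for 60 versus 100 is needed.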